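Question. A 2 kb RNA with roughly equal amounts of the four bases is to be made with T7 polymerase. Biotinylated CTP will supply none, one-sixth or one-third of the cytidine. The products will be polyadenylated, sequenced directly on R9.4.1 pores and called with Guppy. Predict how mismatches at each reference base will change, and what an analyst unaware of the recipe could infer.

Model answer. The modification belongs to one residue, but the measurement covers about five. Wherever a signal is shared in this way, the resulting errors may gather on the members that are hardest to read, whichever member was altered.

Which base is hardest has to be known from experience, and for this pore and caller it is U. Mismatches should rise with dose, with most of the increase expected at U although only C is modified. The probable, but untested, reason is that modified C pushes uncertain U calls nearby into error. An analyst relying on the four totals would wrongly infer a uridine analogue, even after removing the zero-dose totals.

The analyst could do better by keeping positions separate. Each site's error rate, mismatches / (matches + mismatches), should be reduced by its rate in several independent unmodified preparations. The sites are then ranked, and bases counted in the highest and lowest 5%. At one-third input, C should be enriched among the highest hundred sites, relative both to the lowest hundred and to its one-quarter share of the sequence.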